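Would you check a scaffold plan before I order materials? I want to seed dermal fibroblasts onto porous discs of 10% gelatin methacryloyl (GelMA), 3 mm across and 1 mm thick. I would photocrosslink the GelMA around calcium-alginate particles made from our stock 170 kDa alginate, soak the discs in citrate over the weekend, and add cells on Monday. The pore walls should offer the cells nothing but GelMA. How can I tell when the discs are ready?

Most people would drop loose particles into citrate and watch them vanish. That takes under 20 minutes, yet inside GelMA discs like yours, 170 kDa alginate remains after two days. Alginate heat-shortened to about 16 kDa clears from such discs in 48 hours, judged by fluorescence. Labs differ on this, so let your own discs decide.

Cast some at full size with fluorescein-labeled stock alginate, plus alginate-free blanks. Confirm that the labeled discs start clearly brighter. Leach both in 55 mM sodium citrate in phosphate-buffered saline at 37 °C for 48 hours, rinse, and image their centers at unchanged settings. If they match, keep your stock.

If signal remains, stir 20 mg/mL aqueous sodium alginate, covered, at 80 °C for three days. Dialyze against water with a 3.5 kDa cutoff, freeze-dry, label a portion and repeat the check. Should both types linger, try thinner discs or a longer soak and recheck, changing pore template if that fails. If only the shortened alginate reaches the blank, make your fibroblast scaffolds with it.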